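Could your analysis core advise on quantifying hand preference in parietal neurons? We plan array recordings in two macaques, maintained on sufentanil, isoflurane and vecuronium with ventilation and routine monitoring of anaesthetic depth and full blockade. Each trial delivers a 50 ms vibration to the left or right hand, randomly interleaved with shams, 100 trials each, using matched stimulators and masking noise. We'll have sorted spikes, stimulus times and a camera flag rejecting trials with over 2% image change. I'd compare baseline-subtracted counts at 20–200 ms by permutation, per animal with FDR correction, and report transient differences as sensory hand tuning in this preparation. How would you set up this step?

The signal begins as vibration at the skin of one hand. In an awake animal it could become a twitch, a grip or an eye movement, and the resulting feedback could reach parietal cortex within 200 ms. A 2% camera threshold might miss such small movements, but monitored full vecuronium blockade removes that route, so the interpretation does not rest on the camera and needs no added EMG or motion regression. The vibration also becomes sound, which the masking noise and matched stimulators address.

On the way to cortex, the afferent volley will be shaped by sufentanil and isoflurane. Their effects may drift, but random interleaving spreads that drift across both hands and shams, and your claim is already restricted to this preparation. The same argument covers ventilation pulsation and slow changes in unit isolation. At the array, stimulator pickup could in principle enter the first 30 ms of your window, although counting sorted spikes makes that much less of a risk than counting raw threshold crossings, and nothing you describe calls for more than ordinary sorting quality control.

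For each unit and retained trial, I would take the count at 20–200 ms and subtract the count in an equally long window just before onset. Use the mean left minus right difference as the statistic, and shuffle hand labels within the recording session about 10,000 times for a two-sided p value. Apply Benjamini–Hochberg correction across units within each animal. Express effect size as the difference in spikes per second, since a ratio index becomes unstable when baseline-subtracted responses are negative or near zero. Showing each hand's response relative to sham will tell readers whether a difference reflects excitation or suppression.

Report the proportions of contralateral and ipsilateral preferences and their effect sizes separately for each monkey. Run the analysis as you proposed, and describe the significant transient differences as sensory hand tuning under anaesthesia and paralysis.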